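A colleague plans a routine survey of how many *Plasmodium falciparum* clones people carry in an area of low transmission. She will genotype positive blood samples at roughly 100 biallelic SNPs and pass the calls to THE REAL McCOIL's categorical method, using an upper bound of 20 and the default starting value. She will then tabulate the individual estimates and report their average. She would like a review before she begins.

The detail that stands out is a bound of 20 in a place where most people will carry one or two clones. It looks like harmless headroom, but the cap matters even when no infection is heavily mixed. In simulations of low-transmission *P. falciparum*, this cap and the default start of 15 leave some single-clone samples with a multiplicity of infection (MOI) in the teens, without one heterozygous call among them. A panel of about 100 SNPs does not prevent it. Most estimates are accurate, so the table can look sound while the average is too high. How often this happens in field samples isn't established.

I recommend five changes.

First, she should replace 20 with a maxCOI that is realistic for the area. In simulations at low and moderate transmission, a cap equal to the true maximum gives more accurate estimates than 20. She should not simply pick the smallest plausible number, because that would cut off real complex infections.

Second, she should look outside her own results for the value, since using the estimates to choose their own limit is circular. The highest MOI in earlier, independent local reports is the first thing to try, although it is not a proven way to improve the estimates.

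Third, she should move the starting MOI inside the new cap.

Fourth, she should count the heterozygous calls in every sample and place the counts beside the estimates from the run she means to report. Samples with a count of zero should have an MOI of about 1. Any well above that should be treated as likely artifacts. This includes values held down by the new cap, so an absence of teens is not enough to pass the run.

Finally, her report should give the cap and starting MOI and identify the suspect estimates. With these changes written into the protocol, the survey should go ahead.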